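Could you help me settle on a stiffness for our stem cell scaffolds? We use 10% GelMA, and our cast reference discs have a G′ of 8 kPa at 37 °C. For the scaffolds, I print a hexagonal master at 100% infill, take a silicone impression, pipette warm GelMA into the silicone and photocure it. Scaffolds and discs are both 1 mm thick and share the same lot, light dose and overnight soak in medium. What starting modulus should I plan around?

The first thing most people would do is adopt the reference value, and here that is right. Plan around 8 kPa.

The time to distrust a cast value is when GelMA is extruded into a gelatin microparticle bath. Particles are thought to lodge in the uncured ink and later melt away, and the product can be more than ten times softer despite full infill. Your printer only makes the master. The GelMA itself is pipetted into silicone and never meets a bath, so your scaffolds are castings and need no printing correction.

Proceed with ordinary quality control. Keep the photoinitiator concentration, temperature before curing and lamp distance the same as for the discs, and discard pieces with bubbles. Punch a few spare scaffolds from independent preparations and run them with the rheometer settings you used for the references. Report their mean and spread as the initial bulk G′. If your conclusions depend on stiffness later in culture, reserve extra samples for those days, since growing cells can soften the gel.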